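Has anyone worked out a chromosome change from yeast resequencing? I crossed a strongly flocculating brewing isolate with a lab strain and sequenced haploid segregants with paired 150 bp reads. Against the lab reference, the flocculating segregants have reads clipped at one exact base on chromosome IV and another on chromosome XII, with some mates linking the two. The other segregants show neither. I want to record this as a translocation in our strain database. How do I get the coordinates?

**Best answer:** Entering those two bases as a translocation could assign a break to an intact chromosome. Your isolate may contain DNA absent from the lab reference. Its reads can align to a short repeat elsewhere, with the remainder clipped where the match stops. That gives an exact position seen only in carriers, just as a real break would.

1. Collect all associated clusters, including their mate and supplementary alignment locations, and label them candidates.
2. Search both parts of the clipped reads against the genome. Be suspicious of short matches, a repeat common to both sites, or tails with no hit.
3. Sequence across each candidate in both kinds of segregant. This is the decisive experiment. Use long-range PCR with primers in cleanly mapped flanks, allow for many extra kilobases, and run the products on a long-read platform. Haploids spare you competition between long and short alleles. A reference-like product from a carrier means that site is probably intact. Failed PCR alone proves nothing.
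4. Assemble the changed allele, polish it with your short reads, and place it in the reference according to its flanks. Refine the joins until carrier reads pass through without clipping.
5. Realign every segregant and examine both chromosomes. If one insertion explains the data, both clusters will be gone, and noncarriers will appear deleted for it. Remaining clipping points to an assembly mistake or a further variant.
6. Score the allele by coverage and junction reads, looking out for partial versions. Check whether including it as a covariate removes the flocculation association. Showing causation takes a functional experiment.
7. Look at related Saccharomyces species before naming it, since the lab strain may have lost ancestral DNA.

Evidence for this artefact is limited, and its occurrence between chromosomes is an expectation from the mechanism. Your translocation could be real, which long reads joining unique sequence from both chromosomes would show. Meanwhile, record only that flocculation-associated clipped reads map to these positions.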